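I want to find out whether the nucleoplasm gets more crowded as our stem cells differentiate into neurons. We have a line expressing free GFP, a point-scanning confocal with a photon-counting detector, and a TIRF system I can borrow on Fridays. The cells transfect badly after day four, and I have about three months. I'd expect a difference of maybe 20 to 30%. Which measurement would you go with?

I'd use fluorescence correlation spectroscopy (FCS) on your confocal. It needs no transfection and can resolve a 20 to 30% change, whereas free GFP recovers awkwardly fast for FRAP and TIRF barely reaches the nucleus.

- Check that you can export photon arrival times or use a correlator.
- Use a water objective at 37 °C, calibrating daily with Alexa 488.
- Choose dim cells, keep power low and record five 10-second traces per spot, avoiding nucleoli.
- Compare diffusion coefficients in about 30 cells per stage across three differentiations.
- Fit one component first and check residuals. A slow GFP pool is disputed but could mimic crowding, so if a second component removes a reproducible mismatch, compare the fast coefficient and slow fraction separately.

If you can't get fast photon data, raster image correlation spectroscopy (RICS) works from ordinary scans. GFP mainly reports small-scale viscosity, so for greater sensitivity to crowding, consider a stable line expressing nuclear 40 nm GEM particles, made now before differentiation.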